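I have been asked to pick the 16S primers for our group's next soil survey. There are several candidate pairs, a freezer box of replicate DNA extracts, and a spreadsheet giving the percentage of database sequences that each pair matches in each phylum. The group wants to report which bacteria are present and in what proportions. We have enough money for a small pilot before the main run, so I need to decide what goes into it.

My first impulse is to cross off every pair with a weak phylum, but the spreadsheet cannot tell me even the direction of the error. It counts database entries that pass a cutoff, while reads come from competition within a tube. Taxon i gets a read share of pᵢaᵢ / Σ(pⱼaⱼ), where p is its starting share of gene copies and a is its fold amplification. A poorly covered phylum will be inflated if its local members amplify better than the community average. I therefore need an independent measurement.

1. I will rescore the pairs against a current database, using plain mismatch counts beside PrimerProspector's weighted scores. Plain counts may track sequencing better, though the evidence is thin, so I will see which fits my pilot.

2. I will sequence the same replicate extracts with every pair under our production conditions.

3. The step I must protect in the budget is qPCR on those very extracts, covering total bacteria, dominant groups and flagged groups. It needs plasmid standards, efficiency and melting curve checks, and preferably two total-bacteria assays.

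4. I will divide group copies by total copies to get each qPCR share, then divide read share by qPCR share. Ratios above one and below one both count if they exceed replicate variation, since one inflated group pushes the others down. I will also calculate the rank correlation between the two shares across groups.

5. I will classify the reads in each length peak before settling on size selection, because many Alphaproteobacteria give shorter products across V3.

6. I will choose on qPCR agreement, richness at equal depth, reproducibility and few organelle reads.

Since qPCR primers have biases too, any disagreement that could change my choice goes to a mock community or shotgun sequencing. Some predicted gaps may prove real, especially with mismatches near the 3′ end.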